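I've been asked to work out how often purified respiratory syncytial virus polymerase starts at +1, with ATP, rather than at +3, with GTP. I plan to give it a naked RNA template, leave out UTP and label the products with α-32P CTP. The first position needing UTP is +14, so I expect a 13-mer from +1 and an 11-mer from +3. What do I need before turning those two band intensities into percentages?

I need to know how the 13-mer begins. Without UTP, this enzyme can give downstream RNA the upstream length, so my +1 count could be inflated by anything up to the whole band. It probably reads through the first stop, though slippage is possible.

I'll run a γ-32P GTP reaction, which marks +3 ends, beside a body-labeled one under identical conditions, with no phosphatase. Their body-label ratio will tell me what exposure should reveal γ signal in the longer of the two bands. If it's convincingly absent, I'll call that band +1. Otherwise, I'll report my +1 percentage as an upper bound.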